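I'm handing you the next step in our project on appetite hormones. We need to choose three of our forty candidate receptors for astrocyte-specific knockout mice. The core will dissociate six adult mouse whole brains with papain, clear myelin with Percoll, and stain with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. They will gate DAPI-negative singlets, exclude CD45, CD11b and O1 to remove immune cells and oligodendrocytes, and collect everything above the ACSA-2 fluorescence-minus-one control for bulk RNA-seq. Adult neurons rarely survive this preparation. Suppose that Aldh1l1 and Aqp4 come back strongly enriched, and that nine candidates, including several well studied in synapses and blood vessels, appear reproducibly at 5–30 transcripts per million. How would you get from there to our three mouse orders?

The easy route is to rank the nine by abundance and appetite relevance and order the top three. That assumes their transcripts come from astrocytes. Strong Aldh1l1 and Aqp4 enrichment tells me astrocytes dominate the sample, but a receptor at 500 transcripts per million in a contaminant supplying 2% of the RNA would appear at 10, squarely within our range.

What could get through? Immune cells and mature oligodendrocytes are actively excluded, so they worry me little. Intact neurons rarely survive, although synaptic fragments could remain attached to astrocyte processes and carry some RNA. Vascular cells concern me more, because nothing in the exclusion panel removes them. I know that astrocyte endfeet wrap vessels tightly, and torn endfoot membrane bearing ATP1B2 could stay on an endothelial cell or pericyte. That cell would be a live, ACSA-2-positive singlet. The fluorescence-minus-one control only defines background without antibody, so collecting everything above it would admit these dim events. This would recur in every brain, making reproducibility no reassurance.

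Against that, astrocytes really do express many receptors first associated with synapses and vessels, and 5–30 transcripts per million is respectable for a receptor. I expect some of the nine to be real, but I think the risk of at least one passenger is high. Checking Cldn5, Rgs5 and Snap25 could reveal contamination without telling me which cell owns a given receptor. A tighter sort would help, but would still leave attached fragments and whole-brain averaging.

Intact tissue answers the question directly, for far less than one wasted mouse line. I will run multiplex in situ hybridization for the nine in adult hypothalamus and dorsal vagal complex, with astrocyte, endothelial, mural and neuronal markers. I will score confocal signal in astrocyte cell bodies, because overlap along a vessel wall cannot distinguish an endfoot from its neighbour.

Only receptors with convincing astrocytic signal across animals will qualify, and I will rank those by the fraction of astrocytes labelled and their relevance to feeding. The top three become our orders, and if fewer pass, I will order fewer.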